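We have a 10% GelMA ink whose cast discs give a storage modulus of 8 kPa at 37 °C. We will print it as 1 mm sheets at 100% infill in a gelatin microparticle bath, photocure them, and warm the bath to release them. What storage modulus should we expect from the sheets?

Write printed G′ = cast G′/R. A solid copy would have R = 1, and modest dilution and porosity would give about 3. But infill specifies only the nozzle's path. Bath particles probably enter the ink and melt out, leaving pores throughout, so expect roughly doubled swelling and over tenfold softening.

R must therefore be set empirically. Plan on 15–20, giving 8 kPa/R ≈ 0.5 kPa, possibly less. This order-of-magnitude factor rests on limited evidence, so replace it by measuring released prints and same-ink castings under matched conditions.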